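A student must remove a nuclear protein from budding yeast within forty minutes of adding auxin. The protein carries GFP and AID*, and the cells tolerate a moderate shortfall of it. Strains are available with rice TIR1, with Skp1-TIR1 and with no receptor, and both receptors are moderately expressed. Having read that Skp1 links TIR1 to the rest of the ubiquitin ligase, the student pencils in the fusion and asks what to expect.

A hasty prediction would rank the receptors backwards, and the student could mistake incomplete depletion for evidence that the protein is dispensable.

Question 1: Which receptor fits the deadline?

Plain TIR1 does. Expect it to clear a nuclear target in about twenty minutes, against about two hours for the fusion. Tethering sounds helpful and improves depletion in fission yeast, but it can weaken degradation in S. cerevisiae.

Question 2: What does that speed cost, and how is the cost measured?

Roughly a third of the protein may be missing beforehand, whereas the fusion loses little. Measure background-subtracted fluorescence F without auxin and calculate leak = 1 − F(receptor)/F(no receptor), using identically tagged strains.

Question 3: How should the student confirm the choice?

The ranking comes from limited reporter evidence, so it needs checking on this protein. Add 1 mM NAA to all three strains in early log phase and follow F(t)/F(0) every few minutes. The receptor-free strain reveals dimming caused by NAA itself. Keep the least leaky design that clears in time.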